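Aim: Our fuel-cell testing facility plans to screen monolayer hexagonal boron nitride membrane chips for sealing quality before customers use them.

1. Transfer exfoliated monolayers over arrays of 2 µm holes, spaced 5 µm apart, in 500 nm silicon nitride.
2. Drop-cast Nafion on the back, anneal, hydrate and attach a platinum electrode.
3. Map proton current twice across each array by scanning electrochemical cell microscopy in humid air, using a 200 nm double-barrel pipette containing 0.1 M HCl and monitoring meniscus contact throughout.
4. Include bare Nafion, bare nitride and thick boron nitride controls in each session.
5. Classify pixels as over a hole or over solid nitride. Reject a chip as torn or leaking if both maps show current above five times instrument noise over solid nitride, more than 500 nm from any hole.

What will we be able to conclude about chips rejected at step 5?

A steady current requires a continuous ionic path from the pipette to the Nafion. Since 500 nm of silicon nitride is an insulator, current over solid nitride suggests that protons are travelling sideways to a hole. What I need to know is whether only a damaged or badly sealed membrane could provide that path.

Random noise is unlikely to repeat in the same place in two maps, and the bare nitride and thick boron nitride controls should expose general electrical leakage. A meniscus about 200 nm wide should not reach a hole more than 500 nm away, and substantial spreading should show in the contact signal. So I would expect a repeated current to be real.

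But an intact boron nitride monolayer transmits protons, which is why the customers want it. Transferred monolayers also commonly have wrinkles, where strain and curvature may make crossing easier. With hydrated Nafion behind the chip and humid air around it, the space beneath a wrinkle could hold water connected to a hole. Protons could then cross an unbroken sheet over solid nitride and run along that water to the Nafion. The holes are only a few micrometres apart, so a wrinkle could easily reach one from beyond the exclusion margin.

I see nothing in the controls that excludes this. Bare nitride has no covered channel, while thick boron nitride blocks entry into any channel beneath it. Mapping twice does not help, because a wrinkle stays put just as a tear does. Meanwhile, a tear directly over a hole, where it matters most, could pass step 5 altogether.

I am therefore confident that rejection would establish only a reproducible conducting path at that location, without showing that the chip is torn or leaking. I cannot tell how many sound chips would be lost, but it could be many. I would make step 5 a flag for comparison with an atomic force microscopy image, and reserve rejection for chips with a visible rupture or currents over holes approaching those of bare Nafion.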